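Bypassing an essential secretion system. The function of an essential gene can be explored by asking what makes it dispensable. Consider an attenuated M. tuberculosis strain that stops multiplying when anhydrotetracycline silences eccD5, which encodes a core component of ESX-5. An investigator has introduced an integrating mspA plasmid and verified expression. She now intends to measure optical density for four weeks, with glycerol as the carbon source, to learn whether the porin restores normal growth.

Leave both copper and zinc out of the test medium, assembling it from individual components. Standard 7H9 understates rescue because either metal inhibits the porin-bearing knockdown, and a recipe lacking only copper therefore remains inhibitory. The usual iron may be retained.

Sensitivity can occur without silencing, yet be absent from wild type expressing MspA. The informative check is thus whether the unsilenced porin strain trails its empty-vector counterpart. As these observations rest on one strain, establish the tolerance of each new strain by restoring the metals individually at their 7H9 concentrations.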